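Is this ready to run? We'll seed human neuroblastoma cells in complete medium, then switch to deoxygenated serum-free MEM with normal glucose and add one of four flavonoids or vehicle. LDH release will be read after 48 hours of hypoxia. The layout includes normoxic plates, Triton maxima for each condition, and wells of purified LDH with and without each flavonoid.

Flavonoids can interfere with enzyme assays, but your purified LDH wells will reveal that.

My hesitation is that the medium change removes a signal to grow at the moment the stress begins. Cells that stop building can often live within an energy budget that would ruin growing ones. Without serum, yours will probably devote less ATP to protein synthesis and may cope on glycolysis alone. Most of the injury could vanish, and with it any chance of seeing protection.

Before running it, put 10% fetal calf serum into the exposure medium and equilibrate that under 95% N₂/5% CO₂ for about 15 hours. Add cell-free blanks of the same medium to account for serum LDH.

Then do one small trial without flavonoids, because this is established in only one line and results elsewhere are inconsistent. Cross serum and no serum with hypoxia and normoxia, read at 24, 48 and 72 hours, and proceed where the cells are plainly injured but not all dead.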